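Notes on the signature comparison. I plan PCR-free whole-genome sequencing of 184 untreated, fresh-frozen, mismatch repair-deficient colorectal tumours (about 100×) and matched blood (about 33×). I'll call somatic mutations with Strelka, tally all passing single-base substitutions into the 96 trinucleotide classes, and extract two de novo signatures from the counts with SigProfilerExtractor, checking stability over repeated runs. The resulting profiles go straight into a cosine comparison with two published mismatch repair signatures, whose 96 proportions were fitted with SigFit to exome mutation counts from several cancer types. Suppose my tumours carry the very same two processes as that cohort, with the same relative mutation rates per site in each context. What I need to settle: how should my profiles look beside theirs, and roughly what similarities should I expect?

Each mutation count begins as a rate per site multiplied by the number of available sites. The rates are identical here, but the sites differ. Exome capture leaves behind most of the AT-rich genome and retains sequence roughly two to three times richer in CpG.

Calling at 100× against matched blood should recover most clonal substitutions with little distortion. Tallying them into 96 classes and converting to proportions does not divide out site availability, so sequence composition passes into the extracted signatures. SigProfilerExtractor and SigFit could also divide overlapping processes differently, although this should be secondary if their contributions vary well across the 184 tumours.

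The cosine ignores overall scale but retains these channel-specific differences. If CpG peaks and all remaining channels have equal vector lengths in the exome profile, reducing the CpG part 2.5-fold gives a cosine of about 0.92. A threefold reduction gives about 0.89, and shifts among the other contexts can lower it further.

The genome profiles should therefore show smaller C>T peaks at CpG and more weight in AT-rich contexts, despite identical biology. Rough expectations are 0.85 to 0.93 for a signature mixing CpG and other peaks, and 0.95 or above for one overwhelmingly at CpG or with very little there. Before comparing, multiply each channel by its exome-to-genome trinucleotide frequency ratio and renormalise, using the published capture regions where possible. Similarities should then rise towards 1, with the remaining gap mainly reflecting extraction.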